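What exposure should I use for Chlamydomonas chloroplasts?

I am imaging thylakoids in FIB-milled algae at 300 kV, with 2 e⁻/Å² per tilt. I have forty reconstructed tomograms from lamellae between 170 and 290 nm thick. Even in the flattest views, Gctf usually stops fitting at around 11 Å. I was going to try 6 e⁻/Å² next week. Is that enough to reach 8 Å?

Tripling the exposure will probably raise Gctf's confidence score and leave the resolution limit about where it is. For untilted lamella images between roughly 1 and 9 e⁻/Å², that limit follows local thickness and hardly responds to dose. The likely reason is that the top and bottom of the slab sit at different defocus values, so their outer Thon rings cancel however many electrons you collect.

Your existing tomograms can tell you what to change. From each series, take the image at zero tilt relative to the lamella, allowing for the milling angle. Write down its score and fitted resolution in separate columns. Measure the thickness at that spot in the tomogram, then plot fitted resolution against thickness.

See where the trend reaches 8 Å, and mill to that thickness or pick areas already that thin. If it never gets there, start below about 180 nm, which is only a working guide. The relationship is a correlation, so confirm that next week's lamellae really are thinner and fit further. Any comparison of exposures should use equally thick areas.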